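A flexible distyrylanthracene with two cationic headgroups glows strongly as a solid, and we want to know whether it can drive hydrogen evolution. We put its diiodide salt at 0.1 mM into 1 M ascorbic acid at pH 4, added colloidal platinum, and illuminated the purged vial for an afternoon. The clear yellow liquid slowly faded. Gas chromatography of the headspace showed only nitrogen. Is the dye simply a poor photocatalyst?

Start from the excited state. Its reactive fraction is k(transfer)/[k(transfer) + k(emission) + k(motion)]. In a dissolved, flexible dye, motion dominates, suppressing both fluorescence and chemistry. Activity therefore requires packing.

Packing requires anions that pair with the headgroups, so identity can outweigh ionic strength. Here ascorbate outnumbers iodide five thousand to one and probably displaces it, dissolving the dye. The blank chromatogram says nothing about the aggregate.

It follows that we must supply a charge-diffuse anion. Titrate sodium iodide into the actual donor solution until the fluorescence quantum yield rises and levels off, and confirm particles microscopically. A starting recipe is 0.1 mM dye, about 8 µM platinum as 3 nm particles, and 25 µL of 1 M sodium iodide per millilitre of final mixture. Platinum still works in this medium. Purge and stir under white light at 100 mW/cm², alongside a vial given water instead of salt.

Finally, reaction probably depends on exposed surface, so precipitate quickly. Annealing can cost roughly tenfold in rate, though that estimate rests on one dye family.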